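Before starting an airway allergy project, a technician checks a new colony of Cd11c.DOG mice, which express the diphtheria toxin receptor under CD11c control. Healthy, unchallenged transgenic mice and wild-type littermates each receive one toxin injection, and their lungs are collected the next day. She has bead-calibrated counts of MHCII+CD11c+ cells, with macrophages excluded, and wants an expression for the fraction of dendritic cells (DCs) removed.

The usual approach compares total counts, and its flaw is that a total records only net change. To see whether that matters here, let C be the mean control count, L the number of DCs lost and G the extra DCs gained. The mean treated count is

T = C − L + G.

Dividing by C and rearranging gives

1 − T/C = L/C − G/C.

Apparent depletion therefore understates the true loss by G/C. During repeated CD11c-directed dosing in inflamed lung, CD64+ inflammatory DCs can rise above control numbers until G matches L. The total then stays level despite effective depletion, and XCR1+ and Mgl2+ conventional DCs must be counted separately.

These mice, however, were never challenged, and they were sampled a day after one injection. There is no ongoing inflammation to sustain that expansion, so G can reasonably be neglected, leaving

L/C ≈ 1 − T/C.

The technician should average the total DC counts for each genotype, divide the transgenic mean by the wild-type mean and subtract the result from one. The ordinary calculation answers her question.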